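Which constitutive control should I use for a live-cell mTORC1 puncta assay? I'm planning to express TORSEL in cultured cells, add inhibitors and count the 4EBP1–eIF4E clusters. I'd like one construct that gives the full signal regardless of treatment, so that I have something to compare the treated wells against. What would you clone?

The usual pick is 4EBP1 T37A/T46A/S65A/T70A (4A), and its flaw is that it still responds. With the cytosolic reporter, Torin1 increases 4A puncta in U2OS cells and at low, medium and high expression in 293T cells. You would underestimate the full signal, and if you rejected compounds for affecting 4A, you would lose Torin1 itself.

Clone a version with every 4EBP1 serine and threonine converted to alanine, those four included. It clusters constitutively, and Torin1 adds nothing. Phosphorylation at the extra residues is a likely reason for the difference, though that remains unproven.

Experience with 4A varies from lab to lab, so run six conditions in your own line: wild type, 4A and the full mutant, each with vehicle or 50 nM Torin1 for 12 hours. Match fluorescence, then report puncta per cell and the percentage of cells above ten puncta.

Make the full mutant your constitutive control, and send any compound that boosts both wild type and 4A on to endogenous phospho-S6K and phospho-4EBP1 blots.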